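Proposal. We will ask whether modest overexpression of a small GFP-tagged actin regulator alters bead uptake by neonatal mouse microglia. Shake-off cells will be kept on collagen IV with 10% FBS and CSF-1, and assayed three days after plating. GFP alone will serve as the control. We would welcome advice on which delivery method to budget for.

Review. This choice could easily be settled by what everyone says about the cells. Such received wisdom tends to outlive the details of which carrier was tried under which conditions, and so excludes combinations that work. Here it would make standard AAV seem too weak and slow for day three, and commit your budget to mRNA or a microglia-evolved capsid, perhaps needlessly.

Catalogue AAV-DJ can transduce serum-grown neonatal mouse microglia within two days, giving low, homogeneous expression and no detectable increase in inflammatory markers. Why is unknown, and experience elsewhere is mixed, so fund a pilot first.

Order single-stranded CBh vectors, and test 5 × 10^4 genomes per cell, with threefold lower and higher doses. Count fluorescent cells at 48 hours. Since activation could itself change uptake, measure Nos2, Ptgs2 and Il1b in control-vector, untreated and LPS wells before starting the bead assays.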